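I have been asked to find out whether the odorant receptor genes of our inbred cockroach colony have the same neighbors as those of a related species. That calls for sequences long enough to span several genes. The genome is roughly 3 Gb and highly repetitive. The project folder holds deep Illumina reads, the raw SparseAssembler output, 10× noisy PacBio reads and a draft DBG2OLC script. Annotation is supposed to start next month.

I should screen the contigs before assembling: plot depth against length, locate the band of long contigs, and keep those over 300 bp within about half to 1.5 times its depth. Gene neighborhoods depend on contiguity, and using the raw output would let collapsed repeats tie unrelated reads together, with tiny and shallow contigs adding noise. Most contigs may go, including some receptor fragments, but the long reads can restore them in a longer, less broken assembly. The benefit is not well established, so I'll check against an unfiltered run before annotating.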